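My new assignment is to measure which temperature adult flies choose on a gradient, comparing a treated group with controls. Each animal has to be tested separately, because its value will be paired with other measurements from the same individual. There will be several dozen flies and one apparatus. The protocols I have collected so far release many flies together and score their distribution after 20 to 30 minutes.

Borrowing that duration is tempting, but it was meant for crowds. One fly needs only about three minutes to find its spot. I can therefore let it explore undisturbed, note the temperature beneath it at the three-minute mark, remove it and check the gradient. Following its path would add little unless I cared about locomotion.

Would longer be safer? It would actually create a queue. Flies at the back would be tested later, when they naturally favor more warmth, and a short-lived treatment effect might have faded by their turn.

Dividing two hours by three minutes plus one or two for handling gives me 24–30 flies. I will hold that window fixed in mid-afternoon, alternate the groups, and stagger treatments so that the delay before testing is equal. Extra flies go on extra days.

This timing is not widely validated, and it does not apply to group assays. I will try a dozen or so flies each at 3, 10 and 20 minutes, and keep the shortest unless drift is appreciable beside my expected effect.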